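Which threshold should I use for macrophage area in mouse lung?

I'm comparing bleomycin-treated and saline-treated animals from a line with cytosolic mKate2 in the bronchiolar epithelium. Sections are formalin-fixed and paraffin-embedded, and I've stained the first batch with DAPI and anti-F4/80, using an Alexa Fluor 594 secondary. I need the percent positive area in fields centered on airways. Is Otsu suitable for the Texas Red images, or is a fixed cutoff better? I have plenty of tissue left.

Best answer: mKate2 can keep fluorescing after formalin fixation, paraffin embedding and dewaxing, even with no retrieval or antibody against it. You should therefore expect bronchiolar cells in your F4/80 images. The protein's excitation and emission maxima are about 588 and 633 nm, against 590 and 617 nm for your secondary, and your filters accept both.

Either threshold would give you this, before any autofluorescence:

Reported area = F4/80 area + reporter area over the cutoff − shared area.

Where epithelium is plentiful and macrophages are sparse, the result could be several times too large. I would proceed in this order.

1. Find out what glows without staining. Take a spare reporter section through dewaxing and rehydration, add only DAPI, and capture each channel you plan to use.
2. Run reporter-negative lungs alongside it, matching processing, exposure and display range. Match bleomycin or saline treatment too, as damaged lung can have different autofluorescence. Additional signal filling the bronchiolar cells indicates mKate2, however much it resembles background.
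3. Move F4/80 out of that channel, which is the change that matters most. Alexa Fluor 647 with excitation around 640 nm is sensible, provided your reporter-only slide shows negligible bleed-through. Alexa Fluor 488 is an option if green autofluorescence allows.
4. Choose a cutoff using the controls, and make sure the reporter-only slide returns close to zero area in the new channel. Confirm that F4/80 staining is specific in the reporter-negative lungs.
5. Replace your first batch with freshly stained sections. A stricter cutoff discards macrophages along with equally bright epithelium, while masking reporter cells risks deleting the macrophages touching them.

The evidence that mKate2 persists is qualitative, so I can't tell you what fraction remains, and the clash with your dye is predicted from spectra. Low expression, extended fixation, decalcification or heat retrieval might weaken it. If your protocol includes retrieval, put an extra pair of DAPI-only controls through that as well. Any other fluorescent protein would need its own check.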